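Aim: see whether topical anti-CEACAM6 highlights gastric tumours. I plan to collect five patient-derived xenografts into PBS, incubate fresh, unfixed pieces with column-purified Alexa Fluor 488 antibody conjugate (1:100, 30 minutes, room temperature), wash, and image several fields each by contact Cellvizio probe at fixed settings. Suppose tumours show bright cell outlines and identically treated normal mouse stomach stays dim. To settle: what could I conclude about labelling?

The light reaching your probe could come from the tissue itself, from stray dye or from retained antibody. Fresh tissue does fluoresce under 488 nm excitation, but flavins give mostly weak cytoplasmic signal, matrix looks fibrous and necrotic material looks patchy. To explain your result, autofluorescence would have to be both bright and concentrated at cell borders across the xenografts, which is unlikely. A look at each piece before staining would confirm that.

Following the label, column purification removes most free dye, and the dye stays covalently attached during a short incubation. In 30 minutes the antibody will reach mainly the outer few cell layers, leaving the interior unstained, but a contact probe also samples near the surface. Room temperature limits internalisation, and washing removes most unbound conjugate. What remains should be largely on accessible membranes, where GPI-anchored CEACAM6 sits. Some could lodge in damaged cells or bind Fc receptors, but that would tend to give filled cells and scattered spots rather than sheets of outlined tumour cells.

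The comparison tissue sets the main limit on interpretation. Mice lack CEACAM6, so dim mouse stomach shows that the conjugate does not stick indiscriminately to that tissue. It cannot tell you how much would bind to normal, inflamed or metaplastic human mucosa.

You could reasonably conclude that topical conjugate labels accessible cells in these fresh xenografts strongly enough for Cellvizio imaging, with a membrane pattern most likely reflecting CEACAM6 binding. A matched labelled isotype control or competition with unlabelled antibody on adjacent pieces would firm up that attribution. Claiming tumour-to-normal contrast in patients would require human mucosa with its surface intact.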